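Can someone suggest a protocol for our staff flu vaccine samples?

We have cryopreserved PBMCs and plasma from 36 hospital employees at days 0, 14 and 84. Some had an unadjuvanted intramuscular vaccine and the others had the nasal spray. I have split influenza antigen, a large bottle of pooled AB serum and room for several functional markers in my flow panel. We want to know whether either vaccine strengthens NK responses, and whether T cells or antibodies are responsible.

Most people would start by staining CD107a and CD25 in that AB serum. Its existing influenza IgG supports both before vaccination, so expect little change afterward. Nor will CD25 report T cell help, since it relies on IgG and type I interferon but not detectably on IL-2. Build the cellular assay around IFN-γ, which needs IL-2 and persists without IgG.

1. Batch-test the serum and divide it. Pass one portion through protein G Sepharose, sterile-filter, and look for roughly 95–98% loss by influenza-specific ELISA.
2. Make media with 10% of each portion.
3. Thaw all of an employee's visits together and rest them for 4–6 hours without cytokines. Day 14 matters most, as enhancement fades by day 84.
4. Incubate 200,000 cells per well for 18 hours in both media, with and without antigen. Include anti-CD107a throughout, adding monensin and brefeldin A at hour 15.
5. If pilot signals are faint, supplement with 12.5 pg/ml IL-12 and 10 ng/ml IL-18, including cytokine-only controls.
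6. Subtract matched control percentages. Then calculate intact minus depleted for the IgG contribution, and day 14 minus day 0 within each medium for cellular change.
7. Stratify by cytomegalovirus serostatus and CD57. Seropositive people show little antigen-driven IFN-γ gain, so add wells with 5 ng/ml IL-12 plus 50 ng/ml IL-18, where their enhancement appears.
8. Test antibodies by comparing CD107a on day 0 cells in autologous day 0 versus day 14 plasma, using split antigen for six hours. Analyze the vaccines separately, because a rise is plausible after injection but not expected after the spray. Plasma can also lower CD107a, so recheck the direction with whole inactivated virus or 18-hour cultures.

Findings vary among labs. Confirm that depletion cuts CD107a and CD25 but spares IFN-γ, and that anti-IL-2 reduces IFN-γ relative to isotype. Do not count on depletion to expose a hidden vaccine effect on CD107a or CD25.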